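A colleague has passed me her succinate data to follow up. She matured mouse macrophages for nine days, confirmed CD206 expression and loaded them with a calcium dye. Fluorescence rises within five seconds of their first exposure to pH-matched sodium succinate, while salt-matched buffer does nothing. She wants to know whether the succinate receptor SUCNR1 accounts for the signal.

Traces like these typically arise when a ligand binds a surface receptor and releases stored calcium. Had the response built over days of exposure, I would suspect a product of succinate, inhibit its formation and try restoring the effect with that product. But the nine days were only maturation. Five seconds leaves no realistic time for uptake and product accumulation.

I'll therefore test SUCNR1 directly, comparing succinate dose responses in wild-type and knockout macrophages, with ATP as a positive control. Losing the succinate signal while retaining the ATP signal would support her interpretation.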